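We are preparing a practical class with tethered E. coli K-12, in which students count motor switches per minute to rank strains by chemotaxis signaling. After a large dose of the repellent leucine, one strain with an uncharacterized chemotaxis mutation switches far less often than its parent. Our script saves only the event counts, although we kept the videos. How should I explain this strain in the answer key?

Run a leucine series and test whether weaker signaling restores switching before you label this strain as low in activity. A motor switches rarely when held counterclockwise by too little phosphorylated CheY, but also when held clockwise by too much. A mutant missing a brake could therefore give the same count as a kinase null. Your videos can already show which direction dominates.

Compare the mutant, parent and a cheA null from zero through the parent's maximal response, sampling closely near half that dose and at a fixed time after addition. Look for mutant switching that exceeds the parent's and then falls below it, without imposing a saturating curve. A severe mutant may already be mostly clockwise in buffer.

Next, reduce kinase output partially, for example with a weak cheA allele. Recovery at high leucine supports excess signal, whereas deficient signaling predicts none. Use an activating receptor allele without leucine to check for chemical side effects. Throughout, divide confirmed changes of rotation by observation time, excluding pauses. Inversion is only a possibility until these checks support it.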